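Dear student,

When the zinc chelator TPEN picks up copper, oxygen converts the metal to a form that it grips more tightly. Treated cells can therefore lose both metals, and copper's work gets credited to zinc. A reagent's effect includes everything it touches, whatever we bought it for. That brings me to your project.

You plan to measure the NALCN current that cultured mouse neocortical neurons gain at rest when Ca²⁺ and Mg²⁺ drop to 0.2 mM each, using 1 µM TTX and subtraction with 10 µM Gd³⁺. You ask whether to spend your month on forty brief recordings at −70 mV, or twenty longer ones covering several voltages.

Either way, one reagent decides what counts as NALCN, so anything else it blocks enters the total. Gd³⁺ is your TPEN and NALCN your zinc. Your copper is probably an unidentified, voltage-dependent outward current that low divalents also recruit. Because it flows against NALCN, the error here is an underestimate, and forty cells at rest could convince you that NALCN hardly responds.

Choose the longer recordings, since this intruder, unlike copper, can be largely avoided by changing voltage. Apply 50 ms steps from −100 to −50 mV in both solutions, then repeat in Gd³⁺. Subtract the low-divalent response with blocker from that without. Take the value at −100 mV, where contamination appears least, and multiply by 0.7 for the smaller driving force at −70 mV.

Please call the result a rough estimate, never an upper bound. It assumes that NALCN is ohmic, yet in cell lines the channel can lose conductance with hyperpolarization, which would leave your figure too low.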